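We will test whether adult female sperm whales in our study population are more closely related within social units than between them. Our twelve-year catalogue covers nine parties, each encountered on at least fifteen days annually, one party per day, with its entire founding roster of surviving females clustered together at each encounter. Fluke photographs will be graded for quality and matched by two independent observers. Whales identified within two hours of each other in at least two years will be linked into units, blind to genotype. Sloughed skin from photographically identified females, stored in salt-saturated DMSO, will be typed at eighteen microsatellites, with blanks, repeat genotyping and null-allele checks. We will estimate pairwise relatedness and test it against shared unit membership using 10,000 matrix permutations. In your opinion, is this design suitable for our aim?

I start with what the two-hour rule actually detects, which is whales being in the same place at about the same time. Separate sperm whale units can travel together for days, so such a rule could fuse them and dilute any kinship signal. Here, though, only one party is encountered per day, and each appears with its whole surviving roster at least fifteen times annually for twelve years. There is no opportunity to chain different parties together, and companionship that persistent is what a social unit means. Missed flukes are also unlikely to split a unit, given so many encounters.

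Next I ask what could make unit mates look related if they were not. Sloughed skin drifts, so one female sampled under two names would create a spurious close pair within her unit. However, the samples come from identified females, and at eighteen microsatellites a duplicate would stand out in the planned relatedness estimates as an identical genotype. Swapping samples between adult unit mates would leave the comparison unchanged. Contamination, allelic dropout and null alleles are addressed by the blanks, repeats and checks, while assigning units blind to genotype prevents circularity.

I also wonder whether the markers could hide a real difference. Individual relatedness estimates will be noisy, but the test averages over many pairs in nine units. Taking allele frequencies from these same whales would shift estimates downward without erasing the contrast. Pairs sharing a whale are not independent, which matrix permutation accommodates by shuffling whole individuals. If kinship had nothing to do with membership, the observed contrast should fall among the shuffled values. A positive result would not show that whales choose their relatives, but your aim does not require that.

I am fairly confident that the design suits your aim, and I would go ahead as planned. The risks of merged units or artificial kinship look small, with the conclusion applying to the adult females of these nine parties.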